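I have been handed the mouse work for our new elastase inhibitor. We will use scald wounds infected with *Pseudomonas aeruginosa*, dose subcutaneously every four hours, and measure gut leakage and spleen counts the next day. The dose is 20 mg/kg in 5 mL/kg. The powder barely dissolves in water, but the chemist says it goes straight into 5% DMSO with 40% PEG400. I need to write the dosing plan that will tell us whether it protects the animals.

I should try aqueous cyclodextrin first and confirm that it leaves the infection alone. The chemist's mixture is tempting, but that much PEG400 stops *Pseudomonas* growing in culture, and the combination can reduce spleen counts, inflammation and gut leakage from a distant injection site. Those are my readouts. A matched control would not save me, because I cannot measure protection against damage that the solvent has already prevented.

I need 20 mg/kg divided by 5 mL/kg, or 4 mg/mL. I will stir the dry powder into 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water, check pH and tonicity, sterile-filter once clear, and assay concentration and stability.

The evidence against the mixture comes from one frequently dosed mouse model, and cyclodextrin is not proven inert either. I will therefore compare growth curves with and without it at equal nutrients, then pilot it against equal-volume saline in infected mice on my actual schedule. I will accept it only if any shift is small beside the expected benefit, and I will keep both controls afterward.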